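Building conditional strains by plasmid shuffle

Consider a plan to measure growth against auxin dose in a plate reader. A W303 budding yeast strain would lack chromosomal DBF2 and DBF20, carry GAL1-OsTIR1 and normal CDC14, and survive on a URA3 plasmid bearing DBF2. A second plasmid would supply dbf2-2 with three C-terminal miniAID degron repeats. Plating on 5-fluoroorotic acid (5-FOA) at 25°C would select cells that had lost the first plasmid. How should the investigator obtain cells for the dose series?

A covering plasmid can conceal a lethal fusion until the final selection. In W303 dbf20Δ cells, chromosomal dbf2-2 bearing one or three miniAID repeats is lethal without induction, principally because too little Cdc14 phosphatase is freed from the nucleolus. A plasmid copy may be expressed differently, but if it behaves alike, 5-FOA will yield no healthy cells of the intended genotype.

The established route is chromosomal. Introduce CDC14-TAB6-1, which loosens Cdc14 anchoring, into a dbf2-2 dbf20Δ GAL1-OsTIR1 strain. Integrate 3×miniAID-kanMX, select on G418 at 25°C, and sequence both loci. These cells grow efficiently, yet stop proliferating when given galactose and auxin.

Before filling microplates, spot clones at 30°C on glucose and on 2% raffinose plus 1% galactose, with and without 0.1–0.25 mM indoleacetic acid. Retain those that fail solely on galactose plus auxin, provided their untagged parent grows there. Confirm depletion by western blot, since a flat growth curve cannot show complete removal. Because CDC14-TAB6-1 itself deregulates Cdc14, use strains carrying it in every control well.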